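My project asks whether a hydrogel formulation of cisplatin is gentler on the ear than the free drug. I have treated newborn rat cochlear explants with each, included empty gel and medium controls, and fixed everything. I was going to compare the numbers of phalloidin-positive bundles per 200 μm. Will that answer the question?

It could give you a false difference. Cisplatin sometimes leaves bundles whose cell bodies are gone, and a formulation that leaves more of them would look safer.

Pair phalloidin with myosin VIIa staining in all four groups. At matching cochlear positions, trace each bundle through a confocal stack and exclude any without its own body. For each formulation, report 100 × mean intact count / mean intact count in its control. You might exclude several percent, but there is little evidence for your preparation, so record that fraction for each group.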